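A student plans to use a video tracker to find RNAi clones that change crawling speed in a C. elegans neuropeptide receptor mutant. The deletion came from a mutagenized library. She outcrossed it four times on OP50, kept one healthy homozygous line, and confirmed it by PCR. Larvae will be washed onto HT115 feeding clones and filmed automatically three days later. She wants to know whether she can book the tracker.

**1. Her line was judged healthy on OP50 but will be filmed on HT115. Why does that matter?**

A background mutation can be nearly silent on OP50 yet severe on HT115 without any RNAi. Strain RB2355 carries one in the copper importer gene *chca-1*, whose loss roughly doubles development time on HT115 and reduces movement. A tracker would record sluggish larvae, and she would blame the receptor. Her PCR says nothing about other loci.

**2. What should she do before booking?**

She should grow the original stock, wild type and an independent allele, ideally a CRISPR null in her wild type, on OP50 and on pure empty-vector HT115. She must start from bleached eggs, because washed larvae carry bacteria and even 1% OP50 can mask the defect. She should time development to mid-L4 at 20°C in three replicates of over 50 animals, allowing at least five days.

If only the stock lags, she can switch to the new allele. Otherwise, to keep the old one, she should establish several outcrossed homozygous lines, retest each on pure HT115 with siblings on OP50, and choose those matching the independent allele. Counting crosses is insufficient: a mutation at recombination fraction r survives n selected meioses with probability (1 − r)^n, about 80% after four at 5 cM.

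Only then should she set the filming time, comparing each clone with the same genotype on empty vector and confirming hits in the independent allele.

**3. What if every line is slow?**

If the independent allele grows normally, she should suspect linkage. Rescue by 10 µM copper chloride suggests copper deficiency, though other causes are possible. She should map and sequence the mutation, confirm it by transgenic rescue, and genotype both loci to select recombinants. Supplementing the screen would only hide it. A delay shared by both alleles and rescued by the receptor gene belongs in her baseline.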